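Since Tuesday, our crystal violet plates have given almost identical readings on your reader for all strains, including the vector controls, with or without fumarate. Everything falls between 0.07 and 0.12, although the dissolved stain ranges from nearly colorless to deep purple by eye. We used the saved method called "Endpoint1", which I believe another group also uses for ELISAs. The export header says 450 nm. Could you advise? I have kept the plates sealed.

The readings are almost certainly flat because the method measures at 450 nm, where crystal violet absorbs very little. Its peak is near 590 nm, whereas 450 nm is standard for ELISAs, so the other group may have edited the shared method.

Please create a new absorbance endpoint method at 590 nm, or use any available filter from 570 to 600 nm. Turn off reference wavelength subtraction, since ELISA methods often subtract 540 or 570 nm, which would remove your signal. Save it under a distinct name and lock it if possible.

Your sealed plates are probably still usable. Check that the wells have not lost volume, mix gently, remove the seals and reread with blanks. Dilute any wells above about 2 in the same solvent and correct for the dilution. If wells have dried, redissolve the stain in the original volume and treat those results as approximate. The 450 nm values cannot be reliably converted, so check the headers of every export since Tuesday.

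A deep purple well should now read far above a pale one. If it does not, confirm the wavelength in the new export and read a twofold dilution series of the stain. Should that also be flat, send us the export, reader model and serial number so we can check the filter and optics.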